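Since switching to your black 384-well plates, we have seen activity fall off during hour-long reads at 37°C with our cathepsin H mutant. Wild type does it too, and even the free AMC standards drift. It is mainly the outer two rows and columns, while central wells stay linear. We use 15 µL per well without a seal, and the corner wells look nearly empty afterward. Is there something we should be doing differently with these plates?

Yes, seal the plates and increase the volume. Nearly empty corners and drifting AMC standards point to evaporation, which is substantial from 15 µL at 37°C and worst at the edges. Your linear central wells suggest that both enzymes are fine.

For the next run:

- Apply an optically clear, fluorescence-compatible seal, pressing firmly around the perimeter. Read the standards through the same film and recheck the gain.
- Use 30 to 50 µL in standard wells, keeping concentrations unchanged. For low-volume plates, stay within the stated working volume.
- Prewarm the plate and buffer, and spin briefly after sealing to remove bubbles. If your reader allows it, set the upper heater 1 to 2°C warmer to prevent fogging.
- If you have room, fill the outer two rows and columns with water, leaving 240 wells for samples.

To confirm the fix without using enzyme, read one AMC concentration across a sealed plate for an hour. Edge and central wells should agree within about 5 to 10%. An early drift that levels off usually reflects warming, while erratic readings suggest condensation.

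If you cannot read through film, use the larger volume in central wells and shorten the run to 15 to 20 minutes. Repeat the affected edge measurements, and recalculate any rates calibrated against edge standards.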